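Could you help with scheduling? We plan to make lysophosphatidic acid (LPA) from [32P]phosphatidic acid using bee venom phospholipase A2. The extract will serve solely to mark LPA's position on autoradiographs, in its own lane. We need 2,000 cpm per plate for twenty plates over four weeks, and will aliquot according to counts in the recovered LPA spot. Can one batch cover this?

You are using an unpurified reaction product, and reactive steps can generate more species than intended. An electrospray source, for example, can make one-sugar surfactants appear to carry two, probably by attaching stray sugar. Your enzyme may likewise turn some LPA into unlabelled monoglyceride, probably through an accompanying phosphatase. That misleads anyone who takes a single radioactive spot as proof of full yield or purity.

You depend on neither. Monoglyceride cannot darken the film, and any LPA destroyed is already excluded when you count the recovered spot.

So schedule around decay as usual. With a half-life of 14.3 days, about a quarter of the activity remains after four weeks. Freeze twenty aliquots of 8,000 cpm each. One batch containing 160,000 cpm of recovered LPA will cover the series.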